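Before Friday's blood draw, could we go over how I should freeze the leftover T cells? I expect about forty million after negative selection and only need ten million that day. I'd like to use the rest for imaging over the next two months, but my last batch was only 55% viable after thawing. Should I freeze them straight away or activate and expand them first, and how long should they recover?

Freeze them straight away on Friday, and rest them overnight after thawing. Resting T cells usually freeze well, and expansion changes their size and signaling, so only expand first if you want to image blasts.

1. Spin the spare thirty million at 300 g for 10 minutes and resuspend in cold 90% FBS with 10% DMSO, or CryoStor CS10.
2. Make six 0.5 ml vials of five million each, so each session gets its own.
3. Get them into a controlled-rate freezing container at −80°C within about ten minutes, then into liquid nitrogen within one to three days. Plan that transfer for Monday at the latest.
4. Thaw at 37°C until a sliver of ice remains, gradually add 10 ml of warm complete medium, and spin out the DMSO.
5. Rest overnight at one to two million per ml. They don't need IL-2 unless you activate them.

Aim for over 80% viability, and count both at thawing and the next morning, since some death is delayed. Budget on recovering around three million per vial.

The usual reasons for 55% are prolonged storage at −80°C, sitting in DMSO, or uncontrolled cooling and slow thawing. Test one vial next week, before you depend on the batch. If it's still poor, remove dead cells before imaging, or activate the survivors with CD3/CD28 and IL-2 if blasts will do.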